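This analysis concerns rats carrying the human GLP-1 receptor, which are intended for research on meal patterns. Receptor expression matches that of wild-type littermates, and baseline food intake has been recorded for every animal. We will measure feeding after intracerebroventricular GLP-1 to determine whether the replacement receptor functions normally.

We will first find the lowest GLP-1 dose that reliably reduces feeding in wild-type littermates, piloting in threefold steps. A customary large dose could produce full suppression even through a less sensitive receptor. Both genotypes will then receive vehicle, the low dose, and a fivefold higher GLP-1 dose as a positive control. We will test the genotype-by-dose interaction on baseline-normalized intake. A shortfall restricted to the low dose will be interpreted as reduced sensitivity. Should both doses act maximally in both genotypes, we will lower them before concluding equivalence.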